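In at least one γ-secretase assay, using purified human C99 and detergent-solubilized membranes with Aβ read by AlphaScreen, flash-frozen C99 reportedly gives scattered readings at low substrate despite high activity at saturation. Signals reportedly fail to dilute proportionally, and affected saturation curves lag or step at low substrate. The problem reportedly worsens the longer C99 is stored at −80°C, especially beyond a week. Freshly purified C99 reportedly gives low scatter, proportional dilution and a hyperbolic curve.

It is natural to trust a frozen stock that is active at saturation when the standard curve looks good. However, synthetic Aβ standards reportedly do not reliably mimic real reaction samples, so you risk fitting a wrong Km or mistaking a distorted curve for cooperativity. Aggregates that bridge the beads are one possible cause, but this is unproven. Storage could instead leave less cleavable C99, pushing low-substrate reactions toward the detection floor.

1. By default, use C99 immediately after purification for saturation curves. This costs one purification per run.
2. Allow for uncleaved C99, which competes with Aβ when their shared N-terminal antibody is limiting. One workable recipe is to dilute samples to below 5 nM C99 and prepare standards with matching C99. A 3 µM reaction needs more than 600-fold dilution, which can put Aβ below the linear range, roughly 0.25–20 nM for synthetic standards. If so, dilute less and re-establish the linear range with standards containing that higher C99 concentration.
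3. If you need to use a frozen stock, check it first. Run triplicate reactions at your lowest C99 concentration, such as 0.1 µM, with inhibitor blanks. Read three twofold dilutions, each against C99-matched standards. Keep Aβ within the linear range, even if C99 then exceeds 5 nM. The stock passes if replicates agree and dilution-corrected concentrations are constant within replicate error. Otherwise, it fails.

Erratic readings reportedly also increase as Aβ solutions age and enzyme activity falls, so examine both if fresh C99 gives trouble. Whether the storage effect extends to other constructs, storage buffers or readouts is unproven, so check frozen stocks there too. If your stock passes, use it provisionally and compare it once with fresh C99 before reporting a Km. If it fails, run the curve with fresh C99.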